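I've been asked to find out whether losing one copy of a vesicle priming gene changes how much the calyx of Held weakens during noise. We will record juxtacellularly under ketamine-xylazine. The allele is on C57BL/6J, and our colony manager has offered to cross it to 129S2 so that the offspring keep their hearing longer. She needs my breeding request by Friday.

I'll decline the cross. Those hybrids fire about twice as fast in silence and barely depress during sound, probably because their synapses are already depressed. My controls would leave almost nothing for the mutation to change. I'll request pure C57BL/6J littermates and record at 30–60 days, while hearing should still be good. I'll also log each neuron's spontaneous rate and compare genotypes separately below and above 20 Hz, relying most on the slower cells. The strain evidence is thin, so I'll check that my first quiet controls lose roughly 40% of their strength.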